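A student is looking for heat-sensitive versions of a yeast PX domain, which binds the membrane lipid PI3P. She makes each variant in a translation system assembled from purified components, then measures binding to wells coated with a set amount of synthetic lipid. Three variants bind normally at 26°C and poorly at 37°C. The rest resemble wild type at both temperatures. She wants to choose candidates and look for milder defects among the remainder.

**1. When can comparing only 26°C with 37°C miss a heat-sensitive mutant?**

It can happen when living cells respond to heat in a way that offsets the defect. Certain yeast boi1 mutants stop growing at 35°C but grow at 37°C, perhaps because the cells accumulate PI(4,5)P2, which helps a weakened PH domain. How widespread this is remains unknown, so growth screens should include 35°C and keep mutants that fail at any warm temperature.

**2. Could such a response be hiding defects in her wells?**

No. Although her protein also binds a lipid, her assay contains no cells and no enzymes that make that lipid. Each well offers the same amount of PI3P at either temperature. She can read the comparison in the ordinary way.

**3. What should she do next?**

She should repeat the measurements on the three candidates and keep those that again bind poorly at 37°C. To find milder defects, she should test the remainder a few degrees hotter, staying within the range where wild type still binds well.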